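Read hastily, a cell from mouse colon with dendritic markers and no CD64 is a dendritic cell. Yet the colon holds unusual macrophages that pass exactly that test. They swell the count until two further stains, CD14 and CD26, separate them.

Similarly, when rat fat cells are reprogrammed toward myelin-forming cells, the marker O4 looks like proof of success. But one factor alone induces it without full conversion. In both cases, a trusted label admits outsiders in a new setting.

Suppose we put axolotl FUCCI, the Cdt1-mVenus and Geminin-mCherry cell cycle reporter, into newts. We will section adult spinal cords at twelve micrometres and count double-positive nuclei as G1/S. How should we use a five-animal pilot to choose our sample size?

Here too, a borrowed rule defines the count, and anything else that satisfies it gets included. Our O4 is the colour pair, and our macrophages would be cells nearing division. An inflated pilot mean could leave the experiment with too few animals.

In axolotl, this reporter can be double-positive twice, at G1/S and from late G2 through mitosis. Laboratories' results are mixed, and for newts it is only a suspicion, so film newt cells through a whole cycle. If both windows appear, give pilot animals EdU, which marks replicating DNA, until fixation and for longer than G2 plus mitosis. Mitoses should be labelled and mVenus-only nuclei unlabelled. Score labelled double-positives as G2/M and unlabelled ones as G1/S, and base your sample size on the latter.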